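In cochlear explants from newborn CD-1 mice, cisplatin leaves some outer hair cells "decapitated", with a surface hair bundle but no detectable cell body attached. Counting phalloidin-stained bundles, a common survival measure, therefore scores these remnants as intact cells.

After 5 μM cisplatin for 48 hours, somewhat under one cell in ten looks this way. The antibiotic gentamicin, at the same dose and duration, also kills many cells but leaves only a couple per hundred decapitated. The rate in untreated explants isn't established. The likely explanation for decapitation is that the body is lost while its bundle stays behind. Alternatively, some bodies may remain but have shrunk, shifted or stopped staining.

A workable recipe after cisplatin is to count only cells with both a bundle and a body. Fix and permeabilize the tissue. Label bundles with 1:1000 TRITC phalloidin or 1:200 Texas red X phalloidin. Label bodies with 1:1000 rabbit anti-myosin VIIa, followed by 1:500 Alexa Fluor 488 anti-rabbit antibody. Count a fixed length at matched cochlear positions, using one rule for every group being compared. This excludes bundles without bodies, but whether it estimates true survival better isn't established.

To find out whether bundles alone will do, run a small check:

1. Stain a few explants per group with both labels and a nuclear dye. Include untreated explants and any given a protective drug.
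2. Focus down through the tissue and score the fraction of bundles lacking a body in each group.
3. If a healthy nucleus lies beneath such a bundle, above the supporting cell layer, try a second body marker before calling the cell lost.
4. If the fractions are similar across groups, or small next to the effect you care about, bundle counts will do for relative comparisons. Otherwise, require both bundle and body throughout.

Whether decapitation occurs with other doses, durations or related drugs isn't established, nor is it for inner hair cells, balance organs or adult tissue. Run the check in those cases, and before relying on a surface-only method such as scanning electron microscopy. Don't borrow the cisplatin rate as a fixed correction.

Bundle counts are right when you want to know how many bundles remain, or when they already show a large loss and you only need to know whether damage occurred. They are also a reasonable approximation in these explants after 5 μM gentamicin for 48 hours. When a cisplatin result hinges on a small difference or a claim of full protection, stain the bodies too and count cells that have both.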